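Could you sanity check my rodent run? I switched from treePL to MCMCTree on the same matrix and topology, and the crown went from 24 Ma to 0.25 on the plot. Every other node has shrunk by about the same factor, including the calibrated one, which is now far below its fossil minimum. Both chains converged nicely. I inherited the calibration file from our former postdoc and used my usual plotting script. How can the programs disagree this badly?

The programs almost certainly agree, and the plot is in different units. MCMCTree analyses are usually set up in units of 100 million years, so 0.25 means 25 Ma, very close to your treePL estimate of 24 Ma. That also explains why every node shrank equally and why the calibrated node appears to violate its minimum.

1. Open the inherited calibration file and compare a bound with the fossil's real age. If, for example, a 12 Ma minimum appears as L(0.12), the unit is 100 million years and you don't need to rerun for this.
2. Compare the calibrated node in FigTree.tre with that bound. It should be near or above the minimum in the same units. A little posterior probability below it is normal, because the bounds are soft by default.
3. Multiply the branch lengths by 100 in your plotting script. For an ape tree in R, that is tree$edge.length <- tree$edge.length * 100. Scale the credible intervals too, since they are stored separately, and divide any substitution rates by 100 to report them per million years.

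If the bounds turn out to be written in Ma, look at the raw crown age. A value near 25 means your script is rescaling it. A value near 0.25 suggests the fossil calibration wasn't read and RootAge set the scale, so check the calibrations printed at startup, correct the tree file and rerun with consistent units, including in rgene_gamma.

Since the file is inherited, confirm before publishing that each calibration sits on the intended node, and do a quick run with usedata = 0 to see the effective priors.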